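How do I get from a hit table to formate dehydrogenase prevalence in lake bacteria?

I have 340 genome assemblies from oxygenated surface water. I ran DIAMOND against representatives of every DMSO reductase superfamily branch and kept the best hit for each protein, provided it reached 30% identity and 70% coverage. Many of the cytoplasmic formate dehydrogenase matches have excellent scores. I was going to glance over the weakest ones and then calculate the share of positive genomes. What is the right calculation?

Verify the metal-binding cysteine or selenocysteine in all your candidates before calculating anything. Reviewing only weak matches will miss Nqo3/NuoG, a complex I subunit that resembles the enzyme along much of its length but lacks the cofactor. It can score very well against formate dehydrogenase and receive that label despite your Nqo3 references. Aerobes commonly have complex I, so many of your genomes could be affected. How many is something you must measure.

Find the full genes in the nucleotide assemblies and translate through any selenocysteine codon, keeping its position. Build an alignment with known catalytic proteins and known Nqo3 proteins, then locate the ligand using a solved enzyme structure. The iron-sulfur cysteines occur in both groups and do not count.

Accept Cys or Sec at the ligand position, reject clear absences, and leave incomplete or ambiguous cases unresolved. Cross-check with a phylogeny and nearby nuo or formate dehydrogenase partner genes.

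Prevalence is the number of genomes with an accepted sequence divided by 340. Give a second figure including unresolved cases, along with the share of hits rejected. Until then, call them formate dehydrogenase-like or Nqo3-like homologs.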